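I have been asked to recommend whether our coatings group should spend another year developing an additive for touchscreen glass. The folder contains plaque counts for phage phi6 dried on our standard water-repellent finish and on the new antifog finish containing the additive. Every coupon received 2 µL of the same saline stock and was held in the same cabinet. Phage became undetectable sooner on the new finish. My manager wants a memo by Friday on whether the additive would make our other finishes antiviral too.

Most people would start by dividing one survival time by the other and crediting the additive with the difference. But an antifog finish generally spreads water, while our standard finish beads it. The same dose probably dried at very different numbers of infectious units per wetted area, and sparse deposits become undetectable sooner. Ten times the area can cut survival severalfold. If that explains our result, the benefit could vanish in a finish that still beads. My recommendation needs a comparison at equal density.

First, I will photograph 2 µL drops of our saline on both cleaned finishes beside a scale. Density is concentration × volume / wetted area, and coupon size does not enter into it. If the footprints were 12 and 2.5 mm², our original densities would differ almost fivefold.

Next, I will choose one density that starts both finishes several logs above detection. Ideally, I will spread the same dose and volume over equal marked areas, watching for retraction or escape. If the liquid will not stay put, I will set each concentration to target density × footprint / drop volume. At 10⁴ units/mm², those example footprints would need 60,000 and 12,500 units/µL. I would then have to report the unequal doses and drying times.

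I will also run each finish at a tenth of that density, and check on one finish that two dose and area combinations of equal density give similar survival.

With temperature and humidity fixed, I will sample from deposition until plaques disappear. I will fit log titer against log time, dropping time zero and allowing curvature, and estimate crossings of one detection limit with confidence intervals.

Finally, I will plot log survival time against log density. A shared curve would suggest that spreading explains the advantage. Shorter survival on the new finish at matched density would justify testing the additive further.

Friday's memo will request this experiment before we commit. It will note that the approach rests on purified virus in saline on glass and coated glass, and does not fully separate density from drying speed.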